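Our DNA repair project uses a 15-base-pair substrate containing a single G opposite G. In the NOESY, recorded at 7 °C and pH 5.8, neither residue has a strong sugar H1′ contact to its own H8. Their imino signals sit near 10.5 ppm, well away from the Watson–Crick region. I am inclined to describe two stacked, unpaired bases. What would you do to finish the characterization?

Those guanines may well be paired. Carbonyl-bonded iminos also resonate upfield, and flipping between syn–anti and anti–syn can wash out the intense NOE expected of a syn base. Take an interconverting Hoogsteen pair, with one bonded and one solvent-facing imino, as your provisional structure.

Remake the substrate with one guanine N1-methylated to hold it syn, then measure its C8 shift. A value some 4 ppm downfield of anti guanines supports that assignment. Apply the conclusion to your original DNA only if the exposed imino disappears and the remaining iminos hardly shift.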